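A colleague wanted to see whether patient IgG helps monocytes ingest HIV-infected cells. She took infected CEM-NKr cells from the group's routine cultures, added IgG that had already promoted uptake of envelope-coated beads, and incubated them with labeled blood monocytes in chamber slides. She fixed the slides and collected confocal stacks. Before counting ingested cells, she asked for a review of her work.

A cell appears inside a monocyte only after antibody has bound it, Fc receptors have engaged, and membrane has spread all the way around it. Small beads make that last step easy. CEM-NKr cells exceed the monocyte in size, which probably stalls it. Empty monocytes in these stacks would therefore say little about the IgG, whatever it did with beads.

The main revision is to use primary CD4+ T cells. She should negatively select them, stimulate with phytohemagglutinin for 48 hours, and collect them three to four days after infection, accepting 10–40% p24 positivity. After 30 minutes with antibody at 37°C, they should spend three hours with a threefold excess of monocytes.

Staining CD3 before permeabilization and p24 afterward will help distinguish attached cells from enclosed ones. She should set thresholds on antibody-free chambers, count the percentage of monocytes enclosing a p24-positive cell, and deduct the irrelevant IgG value.

The size explanation remains unproven, and not every group finds the same behavior. Neighboring chambers containing each target type will show whether her original slides can be trusted.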